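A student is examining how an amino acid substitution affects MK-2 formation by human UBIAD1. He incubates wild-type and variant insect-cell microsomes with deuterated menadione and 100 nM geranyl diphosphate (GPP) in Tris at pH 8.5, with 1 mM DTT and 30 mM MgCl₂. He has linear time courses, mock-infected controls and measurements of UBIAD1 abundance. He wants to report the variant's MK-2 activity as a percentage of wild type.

**1. What would a hasty verdict of "magnesium-inhibited, repeat without it" get wrong?**

It would apply one donor's behaviour to another. Added Mg²⁺ inhibits microsomal UBIAD1 when it makes MK-4 from geranylgeranyl diphosphate, a reaction that runs best unsupplemented. With GPP or farnesyl diphosphate, activity instead climbs up to 30 mM. The student used GPP, so his buffer is appropriate, and removing magnesium would be expected to weaken his signal.

**2. How should he calculate the result?**

He should proceed in the ordinary way, taking each time-course slope, subtracting the mock slope and dividing by UBIAD1 abundance. Relative activity is then 100 × (normalised variant rate / normalised wild-type rate). His report should specify GPP and 30 mM MgCl₂.

**3. Can these conditions be carried into his next project?**

They would need confirming, because evidence across laboratories is inconsistent. For a new donor or preparation, he should locate the pH optimum and try 0, 0.1, 1, 10 and 30 mM MgCl₂, keeping the addition only where it helps.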